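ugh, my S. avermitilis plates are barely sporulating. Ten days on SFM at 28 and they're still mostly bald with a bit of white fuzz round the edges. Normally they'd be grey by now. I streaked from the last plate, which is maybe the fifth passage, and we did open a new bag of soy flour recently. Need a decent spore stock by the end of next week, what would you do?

I'd go back to your earliest frozen stock today. Five passages is the likeliest culprit, since S. avermitilis readily throws bald and white variants. The flour comes second, then wet or tightly sealed plates.

Streak the stock and your current culture side by side on new-flour SFM and on oatmeal agar or ISP4. If only the stock goes grey, blame passaging. If both struggle only on SFM, change the flour.

To meet your deadline, also spread four or five lawns from the stock on each medium now. Use thick, well-dried plates, unsealed, at 28°C, and harvest the greyest into 20% glycerol after seven to ten days.

If nothing is frozen, use grey patches from your oldest plate, since the white fuzz would probably carry the problem forward.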